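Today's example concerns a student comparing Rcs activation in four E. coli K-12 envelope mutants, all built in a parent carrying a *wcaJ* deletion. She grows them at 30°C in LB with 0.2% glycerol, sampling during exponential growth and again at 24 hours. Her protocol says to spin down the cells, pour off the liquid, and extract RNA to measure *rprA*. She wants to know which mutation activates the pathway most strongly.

Look at the parent's genotype. WcaJ carries out the first step in assembling the colanic acid repeat unit, so none of these strains can make the polymer, however active Rcs becomes.

That matters because, in strains that do make it, these growth conditions would call for care. Cells that keep their capsule anchored can resist pelleting and get poured away. They can also look less mucoid than cells that shed it, even while expressing the genes more strongly. Both difficulties require polymer. She has none, so her ordinary harvest is appropriate, and she should go ahead.

First, she grows independent cultures of each mutant alongside the deletion parent. She keeps both sampling times, since the order of the strains can change with growth phase.

Second, she stabilizes the RNA, pellets the cells, and discards the liquid as planned. She extracts the RNA by a procedure that retains small RNAs, because RprA is one.

Third, she removes DNA, makes cDNA, and runs qPCR for *rprA* and 16S rRNA. She includes the usual controls without template and without reverse transcriptase.

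Fourth, she subtracts the 16S threshold cycle from the *rprA* threshold cycle for each sample. From that difference she subtracts the parent's difference at the same growth phase, which gives ΔΔCt. Provided both products roughly double each cycle, the fold change is two raised to the power of minus ΔΔCt.

Finally, she ranks the mutants within each phase and reports the variation among cultures. The mutant with the most RprA shows the strongest activation in this background. She has no need for sedimentation tests or fucose assays, because there is no colanic acid to locate.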